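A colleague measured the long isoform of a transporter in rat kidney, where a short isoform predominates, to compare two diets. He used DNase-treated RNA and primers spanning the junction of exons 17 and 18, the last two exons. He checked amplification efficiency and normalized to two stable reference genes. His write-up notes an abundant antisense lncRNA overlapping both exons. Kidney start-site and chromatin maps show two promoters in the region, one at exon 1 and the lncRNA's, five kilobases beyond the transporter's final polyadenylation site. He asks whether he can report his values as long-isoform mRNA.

He can, and the assay needs no redesign. An active antisense gene deserves a look because its promoter can fire in both directions. When such a promoter sits inside the host gene, upstream of the amplicon, it can make a sense RNA that splices a new first exon onto the host's last exons. Distal primers then count that RNA as the long isoform, and the remedy is a forward primer upstream of the internal promoter.

This lncRNA, however, starts beyond the end of the transporter gene. Any sense transcription from its promoter would travel away from exons 17 and 18, and the maps show no other start within the gene. The antisense RNA itself crosses those exons, but it does not carry the host's spliced junction, so an assay requiring that junction excludes it.

The remaining review is routine. He should confirm that the product is a single band of the expected size and that the controls lacking template or reverse transcriptase are clean. He can then compare the diets using his efficiency-corrected, normalized values, with each rat as one replicate.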